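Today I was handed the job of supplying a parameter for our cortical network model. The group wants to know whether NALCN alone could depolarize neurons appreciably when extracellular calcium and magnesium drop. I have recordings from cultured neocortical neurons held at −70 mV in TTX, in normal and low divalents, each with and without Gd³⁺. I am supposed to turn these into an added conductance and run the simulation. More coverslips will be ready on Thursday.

My answer will depend on that conductance, and dividing the resting current by its driving force could make it much too small. In these neurons, low divalents may also recruit a voltage-dependent outward current that Gd³⁺ blocks. My files would then contain the sum of two opposing currents, and the model could wrongly dismiss NALCN. That outward current is unidentified and thinly documented, so I need to look for it myself. I can't assume a cesium internal removes it.

On Thursday I'll keep 1 µM TTX throughout to exclude sodium window current. From −70 mV, I'll deliver 50 ms steps spanning −100 to −50 mV in 10 mV increments, without leak subtraction, and average each step's last 5 ms. I'll use 1.1 and 0.2 mM of each divalent, then repeat both with 10 µM Gd³⁺.

Cell by cell, I'll form D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

A straight line aiming at 0 mV would clear the old files for use. A much more negative reversal, or a transient outward component at −60 to −50 mV, means I must work from −100 mV and avoid fitting through the contaminated points. With reversal at 0 mV, the added conductance is D(−100)/(−100 mV), and the resting current is 0.7 × D(−100). I need D(V)/V to flatten at the bottom steps. If it doesn't, I'll try lower voltages and mark the parameter unresolved.

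Even then, I can't call this NALCN's largest possible contribution. In cell lines it can lose conductance with hyperpolarization, so the real value might be nearly triple mine, and a lower anchor could worsen that. Inward current decaying during steps would warn me, though neither flat traces nor a plateau proves constant conductance. Other Gd³⁺ targets could instead inflate my number, and settling that takes knockdown or knockout.

I'll hand over both the net and scaled currents, and simulate conductances from below my estimate to about three times it. If the conclusion changes within that range, I'll say the question remains open.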